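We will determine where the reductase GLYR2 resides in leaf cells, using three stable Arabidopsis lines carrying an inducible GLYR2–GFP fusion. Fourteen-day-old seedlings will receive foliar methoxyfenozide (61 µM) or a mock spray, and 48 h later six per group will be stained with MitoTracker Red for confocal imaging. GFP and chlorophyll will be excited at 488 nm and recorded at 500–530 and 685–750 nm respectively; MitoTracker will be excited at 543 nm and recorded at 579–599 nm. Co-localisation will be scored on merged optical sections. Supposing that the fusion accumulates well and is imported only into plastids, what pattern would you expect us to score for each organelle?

I'll follow a leaf cell through this. After the spray, it takes up methoxyfenozide and makes the fusion over hours, importing it into plastids as it goes. By 48 h, I expect the accumulated protein to far outweigh any precursor still in transit. Then the cell sits in dye, is rinsed and waits under a coverslip. A long wait could starve it of oxygen and depolarise its mitochondria, weakening their staining, but imported GFP would stay behind the plastid envelope unless the cell were badly damaged. With gentle mounting and prompt imaging, it is still in the state I want.

Could its other fluorophores masquerade as GFP? Chlorophyll absorbs at 488 nm and is very bright, but it emits beyond about 650 nm, far from the 500–530 nm window. MitoTracker Red is poorly excited at 488 nm and also emits well to the red of that window. To mislead me, either would have to rival a well-expressed fusion, which is implausible here. Mock-sprayed, stained seedlings at the same settings will show any faint green background.

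The cell also keeps its mitochondria moving, often pressed against chloroplasts, so an optical section may show slight overlap at their edges. To suggest dual targeting, though, green would have to fill separate red puncta repeatedly. Chloroplasts are roughly 5 µm across and mitochondria roughly 1 µm, so I should readily tell a passing contact from shared labelling.

I therefore expect plastids to score positive and mitochondria negative in all three induced lines. GFP should coincide with chlorophyll-containing bodies, filling the stroma around the grana and perhaps extending into occasional stromules, while MitoTracker marks small, separate puncta or rods lacking GFP. Mock seedlings should show both organelle markers with little or no green signal.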